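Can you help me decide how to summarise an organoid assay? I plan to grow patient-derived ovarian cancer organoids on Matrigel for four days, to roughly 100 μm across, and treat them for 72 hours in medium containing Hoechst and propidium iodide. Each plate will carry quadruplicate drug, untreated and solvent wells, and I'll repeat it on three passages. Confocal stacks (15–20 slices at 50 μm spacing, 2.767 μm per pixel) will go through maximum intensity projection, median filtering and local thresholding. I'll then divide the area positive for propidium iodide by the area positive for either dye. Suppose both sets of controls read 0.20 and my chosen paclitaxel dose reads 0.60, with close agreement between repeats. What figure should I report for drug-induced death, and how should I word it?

The maximum projection is the step to consider, because a dead nucleus lying above a live one produces a pixel scored as dead. At 50 μm spacing, though, a 100 μm organoid appears in only about two or three slices, so the deep stack mostly gathers separate organoids from different heights. Some overlap will remain and will tend to raise the ratio in both treated and control wells. It would matter if you claimed an exact count of dead cells, but overlap alone is very unlikely to turn 0.20 into 0.60 in wells seeded and processed alike. Your ratio is a sound area-based measure of death.

I would report 50% drug-induced death, corrected for background. The calculation is (0.60 − 0.20)/(1 − 0.20) = 0.50. The raw 0.60 includes death that occurs without drug, while the 40 percentage point increase does not allow for only 80% of the control area being viable. The matching controls indicate that the solvent adds no detectable death.

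You could write: "Paclitaxel at [dose] for 72 hours increased the propidium iodide-positive fraction of projected stained area from 0.20 in solvent controls to 0.60, corresponding to 50% drug-induced death by area after background correction."

Average the quadruplicates, correct each passage against its own solvent wells, and give the mean and standard deviation across the three passages, with n = 3.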